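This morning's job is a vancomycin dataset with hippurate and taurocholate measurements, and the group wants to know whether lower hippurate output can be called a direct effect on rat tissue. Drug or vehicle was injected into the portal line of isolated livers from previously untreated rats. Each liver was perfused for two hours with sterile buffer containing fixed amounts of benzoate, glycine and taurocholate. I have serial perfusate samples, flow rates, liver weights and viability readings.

Could bacteria explain this? In a living rat given repeated injections, I'd have to consider it. Intraperitoneal vancomycin can lower hippurate and secondary bile acids much like oral treatment, even without the rise in taurine-conjugated primary bile acids that more selectively signals gut exposure.

But these livers first met the drug after isolation. There is no intestine in the circuit, and the buffer supplies the benzoate. Gut bacteria cannot be changing the precursor supply, so the ordinary drug-versus-vehicle comparison is right.

I'll convert hippurate concentrations to output per minute per gram of liver. Then I'll fit treatment and time as fixed effects, with liver as a random effect, and report the treatment contrast with its confidence interval. Each liver counts as one replicate. Taurocholate uptake gets the same analysis.

I'll also compare flow and viability between groups, since a failing preparation would make less hippurate. If the decrease holds with comparable perfusion, I'll report a direct hepatic effect under these conditions, noting any accompanying injury. No microbiome work is needed.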